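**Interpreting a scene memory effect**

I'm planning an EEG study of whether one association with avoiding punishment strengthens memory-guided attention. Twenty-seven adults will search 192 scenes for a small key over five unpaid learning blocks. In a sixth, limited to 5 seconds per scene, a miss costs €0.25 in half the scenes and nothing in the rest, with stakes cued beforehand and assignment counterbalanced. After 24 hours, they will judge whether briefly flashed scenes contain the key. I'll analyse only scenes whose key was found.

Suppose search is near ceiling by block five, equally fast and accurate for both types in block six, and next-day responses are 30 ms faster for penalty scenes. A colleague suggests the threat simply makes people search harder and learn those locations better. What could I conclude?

Let's draw the timeline and mark where extra effort could enter. Through five unpaid blocks, the scenes have no stakes to distinguish them, and search reaches near ceiling. Counterbalancing takes care of scene difficulty. Any unequal learning must therefore arise from the single, brief encounter in block six.

To explain 30 ms the next day, that encounter would have to give penalty scenes appreciably more or better practice. Yet we see equal search times and accuracy, so exposure and successful finds are matched, and we analyse only keys that were found. Ceiling performance could conceal a little extra effort, but harder searching has little to add when people already go almost straight to the key. We would expect a substantial search difference to leave some trace in speed, even with accuracy at ceiling.

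We should separate that idea from another: the threat might change how an already learned memory is strengthened or consolidated. Matched search cannot exclude this, but it is one way the punishment association could produce its effect, so it would not undermine the finding.

Provided next-day accuracy shows no trade-off, we can conclude that one association with avoiding loss improves later memory-guided detection by about 30 ms, and that harder searching or extra practice is an unlikely explanation. Response time alone won't tell us whether the gain lies in attention or in later decisions. Modulation of P1 or N2pc in your EEG would support the attentional reading.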